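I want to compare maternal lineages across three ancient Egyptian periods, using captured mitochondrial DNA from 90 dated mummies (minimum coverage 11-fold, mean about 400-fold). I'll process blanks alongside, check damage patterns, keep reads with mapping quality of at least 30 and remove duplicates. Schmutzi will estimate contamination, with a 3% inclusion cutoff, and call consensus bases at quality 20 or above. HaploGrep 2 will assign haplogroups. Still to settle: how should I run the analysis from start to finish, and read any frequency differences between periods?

The comparison depends on getting each individual's haplogroup right, so the first question is whether quality 20 is too permissive. It allows a 1% error probability at a base that only just passes, but most calls will be far above that floor. At 400-fold coverage and no more than 3% contamination, a typical site has at least about 388 endogenous reads against 12 contaminant reads. Even at 11-fold, fewer than one contaminant read is expected per site. Schmutzi also models deamination, and haplogroups rest on several linked variants. An occasional wrong or missing base might blur a fine subclade in a poorly covered sample, but it is very unlikely to change a major haplogroup. Quality 20 is adequate.

Sampling sets the real resolution. With about 30 people per period, a haplogroup at 20% has a standard error of roughly 7 percentage points, and a difference between periods has one of about 10. Only large shifts will be detectable.

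Trim adapters, merge read pairs, map to the rCRS allowing for its circularity, apply the mapping filter and remove duplicates. Confirm short fragments and terminal damage, and inspect the blanks. Run Schmutzi, exclude samples above 3%, call the consensus at quality 20 and assign haplogroups with HaploGrep 2, reviewing low-scoring assignments. Note identical haplotypes from shared burials as possible relatives.

Then group the lineages into major haplogroups chosen in advance, and tabulate frequencies by period with confidence intervals. Use an exact or permutation test across periods, add sequence-based pairwise ΦST, and correct any individual haplogroup tests for multiple comparisons.

Run the pipeline as planned. Read a well-supported difference as a change in maternal lineage composition in the sampled communities, which migration or drift could produce. Read similar frequencies as consistent with maternal continuity, while allowing for modest changes below your resolution.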